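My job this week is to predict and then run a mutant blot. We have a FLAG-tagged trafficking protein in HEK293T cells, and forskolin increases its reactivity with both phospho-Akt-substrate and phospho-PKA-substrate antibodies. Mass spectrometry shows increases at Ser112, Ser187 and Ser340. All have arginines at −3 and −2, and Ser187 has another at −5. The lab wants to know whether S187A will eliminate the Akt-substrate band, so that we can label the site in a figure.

Ser112 and Ser340 also respond to forskolin, and both have upstream arginines. That matters more than Ser187 being the only complete Akt match. Recognition by these two antibodies overlaps, and a missing −5 arginine does not hide a site from the Akt-substrate reagent. My prediction is that S187A keeps the band, perhaps fainter, and that clearing it takes combined substitutions, possibly all three. I won't attach a percentage, because motif fit gives me no basis for one.

I'll start by reviewing the treated and untreated peptide maps for gaps. Arginine-rich regions can yield tryptic fragments too short to observe, so my three candidates may be an incomplete set.

Next I'll transfect wild type, three singles, three doubles and the triple, and treat each with vehicle or forskolin. I'll probe the FLAG precipitates with both motif antibodies and normalize each signal to FLAG. For each antibody, the fraction retained is (mutant forskolin − mutant vehicle) / (wild-type forskolin − wild-type vehicle).

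If the triple still responds, I'll look for another site and add that substitution. When induction reaches background, I'll check that the protein still supports trafficking. This will implicate the set without proving that each member is detected. The doubles help there, since each amounts to restoring one serine to the triple.

To label individual residues, I need site-specific antibodies, each validated against its alanine mutant and then used on endogenous protein. S187A should abolish a true phospho-Ser187 signal even while the motif band persists.

The kinase needs its own experiment. I'll compare forskolin with insulin and test PKA and Akt inhibitors, following phospho-VASP and phospho-PRAS40 as pathway controls. PKA could perfectly well phosphorylate Ser187.

My prediction rests on limited, qualitative mutant evidence, so the panel is the real test. Until then, the figure should label the band by antibody only.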